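Dear student,

It is easy to mistake the instant fading of Prussian Blue nanoparticles in neutral buffer for decomposition. That first drop is a reversible pH effect, so comparing them with particles in water exaggerates the damage, however often you repeat it.

Likewise, adding more field containers of coral eggs won't tell you how many were fertilised by other colonies. The count includes self-fertilisation, which sealed controls can miss. Both measurements merge two processes under one name.

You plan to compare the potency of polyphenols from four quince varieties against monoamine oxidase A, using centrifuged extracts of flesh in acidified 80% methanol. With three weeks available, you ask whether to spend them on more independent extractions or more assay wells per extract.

Your inhibition is another merged figure, and replication will faithfully reproduce any unwanted part. Protein could swell it as pH swells the fading, or selfing the embryo count, making a protein-rich variety seem to have better polyphenols.

Apple extracts of this kind hold thaumatin-like protein, near 33 kDa on gels, and that fraction inhibits your enzyme. Quince may or may not follow suit, so begin with a Coomassie-stained reducing gel of each variety, loading extract from 20–35 mg of flesh. If bands appear, schedule non-denaturing gel filtration and assay protein and band-free polyphenol pools separately. Then favour independent extractions, making only as many as you can fractionate.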